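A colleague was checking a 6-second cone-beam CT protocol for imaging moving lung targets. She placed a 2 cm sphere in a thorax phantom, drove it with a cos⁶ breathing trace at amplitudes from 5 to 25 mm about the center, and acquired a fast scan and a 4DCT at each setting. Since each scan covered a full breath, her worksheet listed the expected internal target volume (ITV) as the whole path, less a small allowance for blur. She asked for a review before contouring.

The worksheet is reasonable up to 10 mm, but its entries from 15 mm are far too high. A cos⁶ target lingers at exhale. Positions it passes through briefly appear in few projection angles and reconstruct as faint, distorted smears. With long travel, the contourable envelope collapses abruptly to little more than the sphere at exhale. She should revise the work as follows.

First, calculate the static volume, V = πd³/6, and the swept volume, V + πd²A/2, where d is the diameter and A is half the peak-to-peak travel. Here V is 4.2 cc. The 4DCT maximum intensity projection (MIP) should approach the swept volume.

Second, and most important, split the predictions. Up to 10 mm, expect the MIP volume. From 15 mm, expect about 1.2V, or 5 cc, even as travel grows. That is roughly 40% of the MIP at first, and less thereafter. Intermediate amplitudes must be measured, because interpolation would hide the sudden drop.

Third, record the waveform and settings. Sinusoidal or hysteresis motion keeps about four fifths of the envelope at 15 mm. Another reconstruction algorithm, or another period between 4 and 8 seconds, will not rescue cos⁶ motion. Metal artifact reduction can bring the collapse forward to 10 mm.

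Fourth, contour at −600 HU and remove artifacts manually in a fixed lung window. Repeat any scan that is shorter than the breathing period.

Finally, register on the stationary phantom body and compare with the MIP. Dice overlap near 0.8 suggests a complete envelope, while 0.5 or less suggests collapse, however dense the contour looks. Confirm with a 60-second scan, which should recover the MIP volume at amplitudes up to 20 mm. A collapsed contour must never be reported as the true envelope.

These expectations rest on one target size, one scanner model and periodic motion, and are untested in patients or soft tissue. Another sphere would need its own amplitude sweep.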